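A lake ecologist would expect BES, an inhibitor of methanogens, only to lower methane output. In oxygenated water it can also boost production, perhaps through photosynthetic bacteria, making the methanogens' contribution look smaller than it is.

A vascular biologist risks the opposite error with DAPT. Besides blocking Notch signalling, it can somehow dampen the calcium entry that triggers Notch and other responses, so Notch looks too important. Either way, an unmeasured second effect is assigned to the target.

**Exercise**

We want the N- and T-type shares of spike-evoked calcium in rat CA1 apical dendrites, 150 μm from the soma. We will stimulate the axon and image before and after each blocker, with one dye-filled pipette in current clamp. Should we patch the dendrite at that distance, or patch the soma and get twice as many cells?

**Solution**

The possible second effect is on the spike, which drives every channel. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 can shrink it, probably inflating the T-type share as DAPT inflates Notch's. N-type block can widen it through lost BK potassium channel activation, raising the signal as BES can. Findings elsewhere are mixed, so in CA1 this needs testing.

Patch the dendrite, because subtraction requires an unchanged local spike and the soma cannot vouch for that. Compare height and width for each blocker in 8–10 cells. Shrinkage leaves the share unresolved. Early widening or increased calcium calls for blocking BK first with 1 μM iberiotoxin, then measuring the blocker's effect from that baseline.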